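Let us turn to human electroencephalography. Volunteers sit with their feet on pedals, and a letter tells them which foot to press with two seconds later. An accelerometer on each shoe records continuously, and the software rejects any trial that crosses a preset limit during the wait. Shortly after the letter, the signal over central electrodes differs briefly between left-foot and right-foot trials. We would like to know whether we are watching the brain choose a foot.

Ask the accelerometers which foot was cued before you interpret the electrodes. Use exactly the trials you kept, and do it for each volunteer, because one person may twitch while another stays still. Baseline both sensors before the letter. Feed their traces from the letter and waiting periods into a linear discriminant classifier, score it on held-out trials, and repeat with scrambled labels to learn what chance looks like.

Why bother, when we already rejected movement? We rejected only large movement. A slight dip of the cued foot gets through, and it involves both an outgoing command and returning sensation. Either could give you a short-lived difference at the scalp.

Here is the comparison that counts. Does the effect appear in people whose feet tell you nothing? Those people must carry your claim about choosing. For the others, line up each foot's trace with the brain signal and label the effect as possibly related to movement. Matching timing is only suggestive, and a muscle can tighten without moving a shoe, so add electromyography if you need to exclude that.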